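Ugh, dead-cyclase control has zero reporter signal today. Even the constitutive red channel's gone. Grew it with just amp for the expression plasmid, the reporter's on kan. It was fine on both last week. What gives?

It's most likely lost the reporter plasmid. Amp only selects for the expression plasmid, and losing the constitutive red too points to the whole reporter being gone. A dead cyclase or low c-di-GMP wouldn't normally do that.

Go back to your glycerol stock or last week's double-selection plate, streak on amp plus kan, and grow two or three red colonies with both drugs throughout, including induction. For E. coli, 100 µg/mL amp and 50 µg/mL kan are typical. Don't try rescuing today's culture with kan, and rerun the comparison with all strains grown alike.

To confirm, plate equal dilutions of today's culture on amp alone and on both. Far fewer colonies on both means plasmid loss. If the counts match, read a known red strain at the same settings. If that's dark too, check the instrument; if it's bright, the reporter is probably damaged, so retransform from verified DNA.

Complete loss in one overnight is fairly quick, so check that the two origins are compatible. ColE1, pMB1 and pUC all compete with each other, and if both plasmids are from that family, moving one to p15A will save you a repeat.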